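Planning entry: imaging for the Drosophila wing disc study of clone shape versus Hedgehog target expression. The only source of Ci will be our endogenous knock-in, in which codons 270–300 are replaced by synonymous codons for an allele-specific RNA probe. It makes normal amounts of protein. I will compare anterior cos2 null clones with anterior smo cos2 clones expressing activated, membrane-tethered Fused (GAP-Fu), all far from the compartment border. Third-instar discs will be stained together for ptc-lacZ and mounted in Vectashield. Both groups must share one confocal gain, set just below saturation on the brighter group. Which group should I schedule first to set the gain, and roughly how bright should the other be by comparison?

Both groups draw their Ci from the same knock-in, so a defect in that allele could distort both without showing up as a difference. Deleting residues 270–300 would demand thought about Ci regulation, but synonymous replacement leaves every amino acid in place. Recoding could affect splicing or translation, yet protein amounts are normal, and altered folding is too remote a possibility to plan around. I would treat this as wild-type Ci.

In cos2 null clones, processing to the repressor fails and full-length Ci accumulates. That induces ptc-lacZ, but stabilization is only part of activation. Far from the border there is little Hedgehog, Fused is not activated, and Suppressor of fused still restrains Ci. These clones should therefore show clear but intermediate expression.

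The second group has the same processing defect, with two further differences. Losing smo should matter little, since these cells see little ligand and both manipulations act downstream of Smoothened. The important question is whether GAP-Fu can work without Cos2, which normally helps Fused become activated. Membrane tethering should largely bypass that requirement, allowing the kinase to phosphorylate Ci and relieve inhibition by Suppressor of fused. Expression should then approach that of the normal border stripe.

Staining together and using one mountant remove the obvious technical differences. Stable β-galactosidase makes intensity depend somewhat on clone age, and transgene strength affects the size of the gap, but neither gives a good reason to expect the order to reverse.

Schedule the smo cos2 clones expressing GAP-Fu first and set the gain on them. Expect the cos2 null clones to be roughly half as bright, and still clearly above the surrounding anterior cells. I am fairly confident of the order, while the ratio is an estimate that could reasonably fall between one third and two thirds.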